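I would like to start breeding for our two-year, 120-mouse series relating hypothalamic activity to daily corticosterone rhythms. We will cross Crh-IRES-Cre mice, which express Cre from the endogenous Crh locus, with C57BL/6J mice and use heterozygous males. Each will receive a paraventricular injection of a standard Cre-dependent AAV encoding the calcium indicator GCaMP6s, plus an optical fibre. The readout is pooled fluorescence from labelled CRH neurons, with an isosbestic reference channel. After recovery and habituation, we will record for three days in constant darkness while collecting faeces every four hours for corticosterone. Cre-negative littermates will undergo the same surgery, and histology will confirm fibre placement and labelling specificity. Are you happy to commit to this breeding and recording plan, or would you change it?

The first thing your mice inherit is the modified Crh allele, which matters because CRH drives the hormone you are measuring. A knock-in that replaced the coding sequence would worry me. As I know this line, however, the IRES-Cre sits after the coding region, so the peptide is still made, and your heterozygotes also keep an untouched copy. Any substantial hormonal effect should show against the Cre-negative littermates. C57BL/6J mice make very little melatonin, but they retain robust corticosterone rhythms in darkness.

The virus then arrives in adulthood, so only cells expressing Cre from that point should be labelled. This avoids the record of transient developmental expression that a reporter cross would carry. Cre-independent leak and misplaced injections remain possible, but your littermates and histology already address them.

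Light from the labelled cells is next pooled into one fibre. That loses differences between neurons, which is acceptable for a question about population activity and a whole-body hormone. GCaMP6s is slow for individual spikes but amply fast for daily changes. Bleaching over three days tends to produce a declining trend, whereas a rhythm recurs, and the reference channel helps separate out movement and other optical changes.

Finally, secreted corticosterone passes through the liver and gut and appears in faeces mainly as metabolites, several hours later. Your samples therefore give a delayed, smoothed rhythm. Six per day can describe that rhythm, although they cannot match hormone pulses to calcium events, which you have not proposed. Collection could itself excite these stress-sensitive neurons, but you habituate the animals, and any brief responses will fall at known times, four hours apart, making them distinguishable from a daily cycle. Three days of free running should also shift the clock too little to obscure the pattern.

I am happy to commit, and reasonably confident in doing so, because none of these possibilities undermines the comparison you want to make. Start the breeding and keep the recording plan as it stands.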